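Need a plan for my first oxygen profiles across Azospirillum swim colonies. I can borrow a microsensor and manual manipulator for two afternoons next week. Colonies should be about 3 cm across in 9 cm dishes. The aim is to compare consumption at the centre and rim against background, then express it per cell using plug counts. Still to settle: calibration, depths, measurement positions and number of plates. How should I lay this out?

Use the first afternoon for practice and the second for four inoculated plates plus an uninoculated one, all poured to the same depth, about 4 mm.

1. Polarise the sensor beforehand as its manual directs. Calibrate in air-saturated medium and alkaline ascorbate (0.1 M each of sodium ascorbate and NaOH) at the measuring temperature, and recheck afterwards.
2. Profile the centre, the rim and a point 15 mm beyond it. Use the uninoculated plate as your true background, since clear agar can contain swimmers.
3. Start 0.5 mm above the surface and descend in 100 µm steps, waiting for a steady reading. Stop 1 mm above the plastic to protect the tip. Allow 15 minutes per profile, and shield plates from draughts.
4. Take a full-depth plug of known diameter at each position, homogenise it and plate serial dilutions. Plate the outside plug from undiluted down to 10⁻⁶, since you can't judge its count by how clear it looks.
5. Calculate flux from the linear gradient just below the surface multiplied by oxygen's diffusion coefficient, about 2 × 10⁻⁵ cm²/s near room temperature. Divide by CFU per unit area.

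Azospirillum often forms a subsurface band, so note its depth and use 50 µm steps there. Cells in anoxic agar will lower your per-cell average, and lateral diffusion makes the rim estimate approximate. If time runs short, drop to three plates, and inoculate spares on staggered days.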